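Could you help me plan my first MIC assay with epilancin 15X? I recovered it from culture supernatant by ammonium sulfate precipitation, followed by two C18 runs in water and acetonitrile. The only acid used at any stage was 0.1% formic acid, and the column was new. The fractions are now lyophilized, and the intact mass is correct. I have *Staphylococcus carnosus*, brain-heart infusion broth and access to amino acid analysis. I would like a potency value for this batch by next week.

A hasty MIC can badly understate an epilancin's potency when the peptide has been purified with trifluoroacetic acid (TFA). Trifluoroacetate stays paired with its basic residues after drying, so such material needs at least three lyophilizations from 2 mM HCl. Your only acid was formic acid, however, so there is no trifluoroacetate to remove. Go straight to the ordinary assay.

1. Dissolve the powder in sterile water, using a low-binding tube.
2. Send an aliquot for amino acid analysis. Use that concentration, since the powder's weight includes water and counterions.
3. Prepare a 40 µM working solution in brain-heart infusion broth.
4. Put 100 µL in the first well of a row and 50 µL of broth in the other eleven. Transfer 50 µL from well to well, mixing each time, and discard 50 µL from the last. Set up three such rows.
5. Dilute a fresh *S. carnosus* culture to 2 × 10⁵ CFU/mL and add 50 µL per well. This gives 10⁵ CFU/mL, with peptide running from 20 to about 0.01 µM.
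6. In another row, include cells without peptide and broth without cells. Plate a dilution of the inoculum to verify its density.
7. Incubate at 37 °C for 18 hours. Provided the growth controls are turbid and the blanks are clear, record the lowest concentration with no visible growth.
8. Repeat with independent cultures on two more days.

For orientation, the chloride salt of epilancin 15X has an MIC near 0.16 µM under these conditions. One well in either direction is normal variation. If your value is much higher, check the stock concentration, purity and inoculum. An HCl exchange would cost you four to five days and some peptide, and nothing in this preparation calls for it.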